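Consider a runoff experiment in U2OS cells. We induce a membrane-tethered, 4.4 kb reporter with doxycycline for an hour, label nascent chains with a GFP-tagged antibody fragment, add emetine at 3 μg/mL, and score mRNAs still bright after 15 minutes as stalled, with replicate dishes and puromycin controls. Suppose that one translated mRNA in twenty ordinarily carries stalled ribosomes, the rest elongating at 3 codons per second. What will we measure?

I'll start with the clock. A 4.4 kb reading frame is about 1,470 codons, so at 3 codons per second the last ribosome to start needs about eight minutes to finish. Fifteen minutes would be enough to clear normal mRNAs, provided that the drug stops new ribosomes from starting while letting loaded ones continue.

Emetine, however, is an elongation inhibitor. It binds the small subunit and blocks translocation, holding ribosomes on the mRNA with their nascent chains attached. Could the dose be low enough to let them escape? At 3 μg/mL it is roughly 6 μM, well above the submicromolar concentrations that inhibit mammalian translation. It will not run out either, since a millilitre holds over 10^15 molecules against roughly 10^12 ribosomes in a dish. It should act within a few minutes, sooner than a polysome could empty, and initiation continues in the meantime. Even a mere halving of speed would stretch transit beyond 15 minutes. Puromycin alone would still extinguish the spots, confirming that they are nascent chains without revealing the mistake.

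The appropriate drug is harringtonine, which traps newly initiating ribosomes. Might it create stalls too? With perhaps 10 to 25 ribosomes per mRNA, arresting a few per thousand could rival a true 5% frequency. But it competes poorly once a ribosome carries an established peptide, so I expect a minor contribution, which I could check by seeing whether the persistent fraction rises with dose.

As written, we will see nearly 100% of translated mRNAs still bright at 15 minutes and wrongly score them as stalled, with the true 5% indistinguishable from the rest. I would substitute harringtonine at about 3 μg/mL and follow a time course. Normal mRNAs should then go dark by roughly ten minutes, leaving about one in twenty bright if the stalls are long-lived.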